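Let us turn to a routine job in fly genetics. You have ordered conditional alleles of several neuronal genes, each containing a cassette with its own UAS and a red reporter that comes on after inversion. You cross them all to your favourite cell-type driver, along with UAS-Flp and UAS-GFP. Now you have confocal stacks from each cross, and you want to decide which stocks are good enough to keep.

You might keep the red ones and bin the rest. After all, every cassette has GAL4 and Flp. But each also lives inside a different gene, and a cell that shuts that gene down may shut the reporter down too.

So before you look, write down whether your cell expresses each host. For a cholinergic neuron such as Mi1, expect ChAT to label most cells. Expect the same of Rdl, since receiving GABA does not require making it. For Gad1 and VGlut, expect few or none.

Then score double-positive cells over green cells in each brain, and call that a lower bound on inversion.

Most importantly, give every dark allele a second cross, to nSyb-GAL4 with UAS-Flp. Look for a reproducible subset of red neurons. If you see one, and your own driver works with a known good allele, keep the stock and record your zero. If the broad cross is dark too, suspect the stock or cross.

The evidence for silencing is thin, mind you. To learn whether dark cells inverted, sort them and run orientation-specific PCR.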